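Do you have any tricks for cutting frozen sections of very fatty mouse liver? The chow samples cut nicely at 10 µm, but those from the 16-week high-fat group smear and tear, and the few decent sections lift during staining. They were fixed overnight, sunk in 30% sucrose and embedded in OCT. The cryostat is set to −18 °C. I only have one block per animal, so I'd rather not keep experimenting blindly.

Go colder, as −18 °C is too warm for that much fat. Set the chamber and specimen head to about −25 °C and equilibrate the blocks, blade and anti-roll plate for 30 minutes. Use a fresh blade and cut at 10 to 12 µm with a slow, steady stroke. If it still smears, step toward −30 °C. If it shatters or chatters, warm by two degrees. A brief burst of freezing spray helps if the cryostat struggles, and 14 to 16 µm is a reasonable fallback, provided you match the thickness across groups.

The lifting needs its own fix, because prefixed, fatty tissue adheres poorly. Collect onto room temperature Superfrost Plus or gelatin-coated slides, air dry for an hour, then postfix in formalin for 10 minutes. Stain the slides flat and pipette washes beside the tissue. For Oil Red O, keep the 60% isopropanol steps brief and mount in aqueous medium without pressing the coverslip, which displaces droplets.

To spare tissue, settle the temperature on your largest high-fat block and take two sections through the whole stain before touching the others. Then cut all you need, plus spares for −80 °C, in one sitting, since refacing wastes tissue. If a block still tears, adhesive cryofilm is the best rescue.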